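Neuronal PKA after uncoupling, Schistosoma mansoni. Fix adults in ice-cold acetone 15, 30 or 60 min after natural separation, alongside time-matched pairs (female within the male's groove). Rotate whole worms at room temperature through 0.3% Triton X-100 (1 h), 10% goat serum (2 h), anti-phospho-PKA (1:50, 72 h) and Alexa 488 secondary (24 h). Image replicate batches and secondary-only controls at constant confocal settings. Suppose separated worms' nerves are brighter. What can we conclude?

Let's ask what differs besides pairing status. A pair is thicker, and the male covers much of the female, so separated worms might admit more antibody and look brighter with unchanged PKA. Secondary-only controls would not reveal that.

How large is the difference likely to be? Acetone extracts membrane lipids in both groups, Triton permeabilizes them further, and we allow 72 hours for primary and 24 for secondary antibody. Distances are roughly tens to a few hundred micrometres, so those incubations are generous. The male's outer surface and anterior nerves are exposed either way. Access could matter locally within the groove, but is unlikely to explain generally brighter nerves.

Overlying tissue also attenuates light, even at constant confocal settings. That chiefly affects the enclosed female, so we should compare the same structures, in the same sex, at similar depths.

Our likeliest reading is that separation increases neuronal PKA phosphorylation, consistent with activation, at the times showing brighter staining. We have not shown which cue triggers it or what behaviour it controls. If the difference appeared only in normally covered regions, we would part pairs after fixation and stain them alongside the others before accepting it.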